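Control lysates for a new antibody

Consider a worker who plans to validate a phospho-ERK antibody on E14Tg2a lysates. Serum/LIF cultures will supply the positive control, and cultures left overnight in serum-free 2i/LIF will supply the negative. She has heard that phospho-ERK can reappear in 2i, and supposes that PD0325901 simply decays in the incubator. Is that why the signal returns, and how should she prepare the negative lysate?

The telling detail is that her negative control will spend the night with CHIR99021. This second component of 2i raises phospho-ERK in a dose-dependent manner, even alongside PD0325901. In serum-free 2i/LIF, the signal is absent for about four hours after feeding and gradually returns beyond about eight. A good antibody could therefore be rejected for detecting real phospho-ERK.

Simple decay is a poor fit, since the same dose of PD0325901 alone in serum/LIF keeps the signal undetectable for 24 hours. That CHIR99021 raises phospho-ERK is clear, although this does not tell us the molecular route. The rebound is also not a uniform finding across laboratories, so the controls must be checked locally.

First, adapt cells for at least two passages to three media: uninhibited serum/LIF, serum/LIF with 1 µM PD0325901, and the usual 2i/LIF, containing 1 µM PD0325901 and 3 µM CHIR99021.

Second, feed all cultures at a recorded time. Harvest each at about 2 and 24 hours into cold lysis buffer with phosphatase and protease inhibitors.

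Third, load equal amounts of protein and probe one membrane with an established phospho-ERK antibody and for total ERK. The new antibody cannot vouch for its own controls. A suitable negative lysate has ample total ERK and no detectable phospho-ERK.

Fourth, if neither inhibitor condition remains suppressed, try more PD0325901 or more frequent feeding, and repeat the blot.

Finally, test the new antibody on the verified lysates, looking for the ERK doublet in the positive lane and its loss in the negative.

The same care applies to functional controls. Nanog autorepression persists in 2i but is lost with PD0325901 alone, so survival in 2i does not establish ERK independence. For this validation, she should bank the verified PD0325901-only lysate as her negative and the uninhibited serum/LIF lysate as her positive.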